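Why would good software miscount blood vessels? A tracer trained on eye and chick membrane photographs can split a single wide vessel in fluorescent skin images into many branches, possibly because it has never met that width or texture.

And why would a good redox sensor mislead? Fusing it to an enzyme can move its half-oxidation point, perhaps by straining it. Keep the old calibration and your potentials read too oxidizing. Both tools are being trusted beyond the cases that set them.

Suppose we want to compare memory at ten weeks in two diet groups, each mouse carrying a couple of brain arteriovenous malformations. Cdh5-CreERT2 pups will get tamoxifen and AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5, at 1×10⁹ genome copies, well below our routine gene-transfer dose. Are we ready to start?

Our sense of a small dose was trained elsewhere, and will pull us toward what was normal there. Gene transfer is our training set and our old calibration. It seeks broad coverage, while we need rare initiation in vessels that may be especially sensitive. We will overshoot. A sensor's offset cancels between groups, but the loss of our mice won't.

That dose makes nearly sixty lesions per brain and reduces survival. For roughly two lesions and adult mice, start at 3×10⁷ copies. Because the evidence is limited and lots differ, first test 1×10⁷, 3×10⁷ and 1×10⁸, and choose by whole-brain counts and survival to ten weeks.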